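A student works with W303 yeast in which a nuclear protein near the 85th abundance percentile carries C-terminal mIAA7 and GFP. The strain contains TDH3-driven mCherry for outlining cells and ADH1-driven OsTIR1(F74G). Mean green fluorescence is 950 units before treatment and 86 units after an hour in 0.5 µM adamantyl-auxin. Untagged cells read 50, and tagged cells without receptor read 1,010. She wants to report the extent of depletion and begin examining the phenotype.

**Question 1. Does the very strong promoter in this strain call for a redesign?**

It does not. TDH3 is a concern when it drives the auxin receptor, because excess receptor can increase degradation before treatment and leave more target afterwards. Here it drives only the red marker. The receptor is expressed from the moderate ADH1 promoter, which supplies enough, so she can analyse the readings as usual.

**Question 2. How much protein is lost before and after treatment?**

She should subtract the untagged background from every reading. Basal loss is 1 − (950 − 50)/(1,010 − 50), or about 6%. The fraction remaining after an hour is (86 − 50)/(950 − 50), or 4%. Auxin has therefore removed 96% of the starting protein.

**Question 3. Can she move on to the phenotype?**

Yes, she can. A protein of this abundance can fall by over 95% in an hour, and her basal loss is small. She should keep the strain and dose, and compare treated cells with solvent-treated cells and an auxin-treated control without receptor.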